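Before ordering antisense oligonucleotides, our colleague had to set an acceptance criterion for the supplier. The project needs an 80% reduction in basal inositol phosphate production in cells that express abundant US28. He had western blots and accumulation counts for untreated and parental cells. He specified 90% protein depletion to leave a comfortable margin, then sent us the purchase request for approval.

Most people would likewise match depletion to the desired inhibition and add a margin. However, US28 acts as though it has spare receptors even without ligand, so his criterion could leave half the signal.

He should use R = SK/(1 + K − S), where R and S are the remaining protein and signal fractions, and K is the expression giving half the plateau. With S = 0.2 and a tentative K = 0.1, he needs about 98% depletion, possibly more. Because undetectable receptor can still signal, acceptance should depend on measured activity above parental background.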